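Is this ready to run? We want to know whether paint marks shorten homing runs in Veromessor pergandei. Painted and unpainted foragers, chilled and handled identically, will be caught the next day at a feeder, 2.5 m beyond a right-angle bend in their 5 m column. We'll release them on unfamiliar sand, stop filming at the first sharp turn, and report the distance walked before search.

Handling stress is the obvious objection, and your identically treated controls cover it.

Your stopping rule, however, assumes that purposeful travel is straight, although the journey being remembered is crooked. Whenever the correct performance itself contains a turn, a rule that stops at turning can cut it off midway.

You may thus measure only the ants' version of the feeder-to-bend leg. Homing distance would be too short in both groups, and paint that disrupted the remaining leg would be passed as harmless.

Change the recording first. These ants can swing onto the next leg's bearing without scent or landmarks, so the first turn needn't be search. Film for five minutes, split paths at turns above 60° sustained for 20 cm, and Rayleigh-test successive segments within each group. Count a second segment as retracing if its headings cluster around the bend-to-nest bearing, even when the turn comes after just 1–2 m, or 40–80% of the outer leg. Then compare the distances walked up to the segment where headings scatter.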